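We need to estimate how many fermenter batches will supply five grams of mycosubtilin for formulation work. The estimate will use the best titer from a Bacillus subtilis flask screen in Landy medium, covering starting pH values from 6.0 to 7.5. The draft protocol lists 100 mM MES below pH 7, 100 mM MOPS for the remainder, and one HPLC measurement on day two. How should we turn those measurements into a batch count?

The buffer changes partway along the pH series. Consider what that does to each measurement.

Titer is accumulated production minus accumulated loss. Production depends on biomass, the pH the cells experience, and any effect of the buffer itself. When buffer and pH change together, their contributions cannot be separated. Since 100 mM MES can leave only about a sixth as much mycosubtilin as MOPS, you could discard your best pH. Blending would expose every flask to MES. It follows that all flasks should contain only MOPS, at 100 mM, despite slightly greater drift.

Next, because loss can overtake production, mycosubtilin may decline in stationary phase, while surfactin may surge after day two. One measurement therefore establishes neither peak yield nor composition. Record both products, biomass and pH twice daily through at least 72 hours, then select pH and harvest together.

Finally, batches = 5,000 mg / (titer in mg/L × working liters × fractional recovery), rounded up. These effects are not established for every strain, so verify the titer in one automatically titrated, buffer-free batch.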